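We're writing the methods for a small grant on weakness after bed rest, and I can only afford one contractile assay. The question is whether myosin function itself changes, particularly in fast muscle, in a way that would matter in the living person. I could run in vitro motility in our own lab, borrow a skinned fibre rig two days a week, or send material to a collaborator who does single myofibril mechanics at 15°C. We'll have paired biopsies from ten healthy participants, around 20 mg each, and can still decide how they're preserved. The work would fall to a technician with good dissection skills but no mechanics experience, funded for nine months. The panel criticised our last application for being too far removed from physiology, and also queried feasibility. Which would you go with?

I'd go with skinned fibres. They test myosin within its filament lattice, can be typed individually, and suit a good dissector. Motility invites the same physiology criticism and usually mixes isoforms, while myofibrils at 15°C tie you to cold measurements and someone else's schedule.

Measure specific force at 37°C with about 5 mM phosphate, plus cross-bridge rates from sinusoidal oscillations of 0.05% of fibre length. Human I and IIA fibres usually tolerate about three minutes of this if you fix their ends with glutaraldehyde and activate once at 15°C first. If the rig can't oscillate, measure unloaded shortening velocity and force redevelopment at 15°C, since large length changes can damage warm fibres. Trim the fixed ends and run each fibre on a gel for isoform and myosin-to-actin ratio, to help separate myosin loss from altered function.

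Allow two months for training, six for collection and one for analysis. About 50 rig days at five fibres a day gives 11 per biopsy, allowing roughly a tenth for exclusions. Only around half may be fast, so pretype end snippets by dot blot to enrich for IIA. Blind the technician and base power on ten pairs.

Put most of each fresh biopsy into glycerol skinning solution, then sucrose-cryoprotect bundles for −80°C storage so they last the project. Snap-freeze about 5 mg for biochemistry.

A few pilot fibres at 37°C would do most to reassure the panel, as losses may be higher with a beginner, frozen storage or bed rest. If they run down, check fixation and handling before using 25–30°C. I'd switch to myofibrils only if you can't secure the rig days in writing.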